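Routine heating can strip a sample of its most delicate working parts while leaving plenty of material in the tube. Microbiologists who digest the milk protein lactoferrin with pepsin customarily stop the enzyme with heat. That can greatly weaken the digest's antibacterial action, possibly because active fragments unfold or clump, and a promising candidate then looks poor.

Even body temperature can be too much. When cell extracts are warmed in detergent before antibody detection, a very water-repellent membrane protein can go missing, probably by aggregating, although its neighbours show up normally. Either way, a loss caused by preparation is blamed on the specimen.

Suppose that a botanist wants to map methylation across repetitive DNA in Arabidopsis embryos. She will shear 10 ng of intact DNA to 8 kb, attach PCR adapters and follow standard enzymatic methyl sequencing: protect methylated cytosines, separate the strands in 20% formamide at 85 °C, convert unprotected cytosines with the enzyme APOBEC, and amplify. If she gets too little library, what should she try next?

Her recipe also contains an inherited heat treatment, liable to spare only the sturdier part of a mixture. Her counterpart to the vulnerable proteins is the long DNA strand, which a single break renders uncopyable. She could spend weeks dissecting more embryos to replace material lost in the tube.

The protein workers can forgo heating, but she must still separate her strands. With human DNA, about 67% formamide at 80 °C does so with higher yield and apparently more distinct molecules, probably because more survive. In plants this needs checking on a divided sample, with equal PCR cycles and an unmethylated control DNA to verify conversion. For the gentler half, she should mix 6.6 µL of protected DNA with 13.4 µL formamide, heat at 80 °C for 10 minutes and chill immediately. Conversion reagents then go directly in, to 100 µL, since APOBEC tolerates the extra solvent.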